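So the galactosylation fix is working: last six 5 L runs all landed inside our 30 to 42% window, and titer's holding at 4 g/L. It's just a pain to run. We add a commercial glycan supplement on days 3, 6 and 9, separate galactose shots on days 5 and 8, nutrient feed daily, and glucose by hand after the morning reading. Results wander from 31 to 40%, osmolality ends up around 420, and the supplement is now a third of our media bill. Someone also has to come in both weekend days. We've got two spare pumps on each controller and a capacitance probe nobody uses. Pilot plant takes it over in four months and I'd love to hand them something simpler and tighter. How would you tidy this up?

I'd replace the supplement and galactose shots with one homemade stock on a spare pump, and put glucose on the other. Galactose, manganese and uridine will probably do the same job far more cheaply.

Start with cumulative additions of 15 mM galactose, 1 µM manganese chloride and 2 mM uridine, pumped steadily from day 3. Bracket that in flasks against your current recipe, trying 0.5 to 5 µM manganese with and without uridine, and aim for 36%. If nothing matches, pump the commercial supplement at the lowest dose that works.

Log capacitance on your next runs, calibrate it against glucose consumption, then let it drive the glucose pump to hold 2 to 4 g/L. Correct it with weekday samples, since the relationship drifts late in culture. Steadier glucose should help both the spread and osmolality. If pilot lacks a probe, use a programmed daily rate.

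Automate the nutrient feed too. If that needs a pump, blend the galactose mix into the feed after checking for precipitation over a week. Put the bottles on balances with remote alarms, and prove one hands-off weekend before dropping cover.

Allow a month for flasks, six weeks for 5 L tuning and a month for three confirmation runs with a fixed harvest day. Check manganese across media lots, as it may explain some of your wander.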